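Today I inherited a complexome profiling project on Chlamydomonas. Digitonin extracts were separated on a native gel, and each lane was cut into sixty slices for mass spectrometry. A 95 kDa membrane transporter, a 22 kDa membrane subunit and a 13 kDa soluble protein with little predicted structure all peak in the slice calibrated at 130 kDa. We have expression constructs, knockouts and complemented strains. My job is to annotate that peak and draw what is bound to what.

The masses add up perfectly, but a slice pools unrelated particles just as a stained band does. The smallest protein may be disordered, so it could drag a true complex into much higher slices and also reach this one as a self-oligomer. Detergent and lipid could move the other two. What I need most is a measured position for each possibility.

First, I will list the free proteins, their self-oligomers, all three pairs and the trio.

Second, I will purify each component and run serial dilutions on native and SDS gels. Several native rungs collapsing into one denatured band would point to self-association.

Third, I will reconstitute the candidate complexes, confirm what they contain, and keep them at 4 °C to limit dissociation. They will run beside the sample and be sliced identically. Membrane standards must have the extract's detergent and lipid conditions, or be spiked into it. Knockout extract would let me follow the added protein clearly.

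Fourth, I will trace every component through all sixty slices, which is my equivalent of blotting whole lanes. I will compare repeated peaks with the purified ladders. I can discount a candidate whose standard peaks elsewhere, but for membrane species only after matching or spiking.

Fifth, I will profile the knockouts and complemented strains. If the small protein stays at 130 kDa without the transporter, that signal probably does not represent their complex. I will measure expression too, since excess protein may create oligomers.

Sixth, I will co-immunoprecipitate across those strains and see which peak comes and goes with binding.

My drawing will show contact only where migration and binding agree. Other proteins will stand apart, and inferences will be marked, since even a matching peak could hide extra partners. These effects have not been consistent across labs, so I must check them here without borrowing anyone's correction factor.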